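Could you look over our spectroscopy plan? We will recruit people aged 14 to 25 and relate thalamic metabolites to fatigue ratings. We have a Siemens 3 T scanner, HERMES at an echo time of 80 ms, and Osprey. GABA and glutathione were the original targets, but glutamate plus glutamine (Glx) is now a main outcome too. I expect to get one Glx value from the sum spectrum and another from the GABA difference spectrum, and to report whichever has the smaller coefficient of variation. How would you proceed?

I would take your main Glx outcome from a separate scan. In the thalamus at these ages, with your equipment and software, neither HERMES value reliably ranks people as conventional short-echo-time PRESS does. A relationship with fatigue therefore cannot be assumed to carry over, and no rescaling will reorder your participants.

Choosing by coefficient of variation won't help. The sum's is higher at least partly because its mean is lower, and the difference spectrum does not agree consistently better with PRESS.

First, add PRESS at 35 ms in the identical voxel. Collect 64 averages, one every 2 seconds, which takes about two minutes plus setup and a water reference. This buys comparability with conventional results, though whether PRESS is closer to true Glx isn't established.

Next, since the picture differs from one lab to another, calculate your own Spearman correlations between PRESS and both HERMES estimates, with confidence intervals. Only convincingly strong agreement supports substitution, and only for ranking.

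Finally, register PRESS Glx as the primary measure and carry on with HERMES for your two original targets.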